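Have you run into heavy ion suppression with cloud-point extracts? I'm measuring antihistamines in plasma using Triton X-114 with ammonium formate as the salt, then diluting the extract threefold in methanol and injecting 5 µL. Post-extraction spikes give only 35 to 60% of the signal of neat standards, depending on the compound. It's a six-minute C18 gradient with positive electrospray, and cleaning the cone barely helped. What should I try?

Heavy suppression is a well-known problem with these extracts, and the likeliest cause is the Triton itself. Even after threefold dilution, you're probably injecting percent levels of surfactant, which competes for charge and builds up on the column. Plasma phospholipids, which extract with it, come second. Ammonium formate should matter only near the solvent front.

To tell them apart, infuse your analytes post-column while injecting an extracted water blank, then an extracted plasma blank, washing well between them. Dips in both point to Triton, which shows in full scan as a series of ions 44 Da apart. Extra dips with plasma suggest phospholipids, which you can follow with precursors of m/z 184.

I'd first adjust the gradient to elute the antihistamines ahead of the surfactant. Use 0.1% formic acid, make the ramp shallower through your peaks, then divert to waste and wash at 95 to 100% organic for two to three minutes. Equal parts acetonitrile and isopropanol clears both interferents well. If sensitivity allows, inject 1 to 2 µL too, as you may lose much less signal than you'd expect.

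If they still overlap, remove the Triton before injection. Mixed-mode strong cation exchange is the most dependable route. Dilute the surfactant phase in cold 2% formic acid, load a 30 mg cartridge, wash with 1 mL of the acid and 2 mL of methanol, then elute with 5% ammonium hydroxide in methanol, evaporate and reconstitute. Back-extracting into dilute acid and clouding again is cheaper, but lipophilic compounds such as loratadine may recover poorly. If you need the cartridge anyway, try loading diluted, acidified plasma directly.

Use isotope-labelled internal standards where possible, since one analogue won't track such different suppression across compounds. Then repeat the post-extraction spikes at low and high QC levels in six plasma lots. Some remaining suppression is fine if the normalised matrix factor has a CV within 15% and your LLOQ holds.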